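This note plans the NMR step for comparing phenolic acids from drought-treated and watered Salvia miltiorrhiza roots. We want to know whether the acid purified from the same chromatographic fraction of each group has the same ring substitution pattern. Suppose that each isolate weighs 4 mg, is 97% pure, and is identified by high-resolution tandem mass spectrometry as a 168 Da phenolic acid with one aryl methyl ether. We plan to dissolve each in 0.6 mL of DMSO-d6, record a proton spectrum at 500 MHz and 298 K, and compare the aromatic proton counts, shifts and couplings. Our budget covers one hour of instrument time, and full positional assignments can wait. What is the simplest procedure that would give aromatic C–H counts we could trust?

A 168 Da phenolic acid with one aryl methyl ether is most plausibly a hydroxymethoxybenzoic acid, which should show three aromatic protons against a three-proton methoxy singlet. Each sample contains 4/168 ≈ 0.024 mmol, giving 0.024/0.6 = 0.040 M, so sensitivity is ample. A 3% impurity is too small to mimic a whole proton.

Hydroxyl signals could inflate the count, but in DMSO-d6 the phenolic and carboxyl protons of these compounds normally lie well downfield of the ring signals or broaden away. Adding D2O is therefore unnecessary, and it could shift water toward the methoxy reference. Loss of ring protons by deuterium exchange is also implausible, since neutral DMSO-d6 supplies no readily exchangeable deuterium. Overlapping aromatic multiplets could complicate the couplings, but their combined area would still count correctly.

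The remaining issue is the balance between excitation and recovery. Aromatic protons, especially those without an adjacent proton, can take several seconds to relax, whereas methoxy protons recover faster. Packing in more scans could therefore improve the apparent spectrum while lowering the aromatic count. For an illustrative T1 of 4 seconds, 90° pulses every 4 seconds recover only 1 − exp(−4/4) ≈ 63% of the signal. A 30-second wait recovers 1 − exp(−30/4) ≈ 99.9%.

The recommended procedure is one proton spectrum per isolate in DMSO-d6 at 298 K, using 90° pulses, 16 scans and, as the only precaution, a 30-second relaxation delay. With a 3-second acquisition, both samples need 2 × 16 × 33 = 1,056 seconds, leaving most of the hour for setup and shimming. After phasing and baseline correction, the aromatic signals should be integrated against the methoxy singlet set to three.

Three aromatic protons per isolate are expected with high confidence, so any difference in substitution should appear in the shifts and couplings.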